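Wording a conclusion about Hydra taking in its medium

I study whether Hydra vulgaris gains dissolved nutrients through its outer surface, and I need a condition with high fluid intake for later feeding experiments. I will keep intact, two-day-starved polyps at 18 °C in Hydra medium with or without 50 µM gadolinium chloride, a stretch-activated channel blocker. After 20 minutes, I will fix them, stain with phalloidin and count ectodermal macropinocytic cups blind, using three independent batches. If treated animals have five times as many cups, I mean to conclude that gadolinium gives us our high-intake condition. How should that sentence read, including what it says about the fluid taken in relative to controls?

A fivefold difference, counted blind across three batches, would be hard to attribute to scoring noise. Starvation and temperature are matched, and the chloride added with 50 µM gadolinium is too little to matter much. Gadolinium could change how far the polyps contract, crowding more cups into a field, but that is an unlikely source of the whole difference. Its poor channel selectivity would matter for a claim about mechanism, whereas you only need a condition that works.

The harder issue is what fixation and phalloidin record. They show actin-rich cups present at one instant, and that number depends on both how often cups form and how long they last. Fluid is captured only when a cup closes. Five times as many cups could therefore mean five times as many events, or the usual number each lasting five times longer, or an accumulation of cups that never seal. Those possibilities give increased, unchanged and reduced intake respectively, before allowing for any difference in cup size.

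This is a real ambiguity for this reagent. Blocking stretch sensing could plausibly promote cup formation, but gadolinium also binds phospholipid headgroups and interferes with calcium entry, either of which could slow membrane remodelling and closure. Nothing here shows that it does, yet your counts would look the same if it did, and the feeding experiments would inherit the mistake.

The missing quantity is the fluid actually enclosed. A fluorescent dextran would supply it, using a near-neutral form to limit binding to gadolinium and scoring ectodermal vesicles after washing to exclude surface and gut signal.

Write: "Gadolinium (50 µM, 20 minutes) increased ectodermal macropinocytic cup abundance fivefold; fluid intake relative to controls was not measured." Increased intake is plausible, but I could not confidently infer even its direction, because slowed closure is a real risk. Call this your high-intake condition only after a timed dextran pulse shows more tracer inside ectodermal vesicles than in controls.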